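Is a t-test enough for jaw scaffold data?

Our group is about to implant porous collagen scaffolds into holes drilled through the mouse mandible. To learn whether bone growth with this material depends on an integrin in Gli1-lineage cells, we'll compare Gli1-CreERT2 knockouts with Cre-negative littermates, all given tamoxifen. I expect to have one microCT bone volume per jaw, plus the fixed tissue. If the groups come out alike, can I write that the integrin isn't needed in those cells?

Best answer: First establish where the bone forms and where your driver recombines. In small skull defects, a driver can skip a major bone-forming surface, and pooled microCT can miss a loss that sections reveal at the targeted sites. That hasn't been established for your driver in the jaw, but it is a good reason to look.

Section a few control jaws and outline new bone on the cheek side, on the tongue side and growing from the cut edge into the scaffold. Then examine those regions in Gli1-CreERT2;Ai9 mice given the same surgery, implant and tamoxifen schedule.

If the label covers the main areas of growth, your t-test on total volume may do. If substantial bone lies in poorly labeled areas, or you have no reporters, measure by region. Keep both surfaces intact, section through the defect's center and distinguish new bone by its cement line, staining and collagen alignment. Include growth outside the hole. Name the targeted regions as primary in advance, and base your statement about the integrin on the genotype comparisons there.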